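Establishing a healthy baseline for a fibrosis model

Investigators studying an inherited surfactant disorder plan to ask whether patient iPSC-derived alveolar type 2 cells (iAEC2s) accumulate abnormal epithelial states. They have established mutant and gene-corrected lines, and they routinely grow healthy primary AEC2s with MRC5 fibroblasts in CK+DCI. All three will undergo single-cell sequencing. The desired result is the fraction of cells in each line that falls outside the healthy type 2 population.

That fraction depends on culture conditions as well as genotype. Exposure to MRC5 for a week can lower SFTPC in iAEC2s and produce KRT5-negative, KRT17-positive cells, the very state a fibrosis study might count as disease. Placing every sample on feeders could thus make the corrected control look abnormal.

Maintain both iAEC2 lines without fibroblasts, and reserve feeders for the primary cells that need them. Seed primary organoids about three weeks before capture and iAEC2s about one week before, so that they reach similar confluence together in CK+DCI. Prolonging iAEC2 culture to match the calendar would itself raise KRT8 and KRT17.

Include uncultured cells from the primary donors. Sort viable epithelium without an SFTPC gate, which would discard the cells of interest. For each sample, divide the number of cells in SFTPC-low clusters rich in KRT17, KRT8 and CLDN4 by all epithelial cells. Compare mutant with corrected cells, noting that comparisons with primary organoids still involve different feeders and durations.

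Because the feeder effect rests on one iPSC line, check SFTPC and KRT17 in a separate one-week coculture of each line.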